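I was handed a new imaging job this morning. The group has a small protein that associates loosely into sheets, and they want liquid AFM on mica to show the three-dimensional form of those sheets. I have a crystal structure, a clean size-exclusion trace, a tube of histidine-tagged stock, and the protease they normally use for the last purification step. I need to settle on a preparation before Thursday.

What will hold this protein down? Mica is negative, so cutting off the tag could leave me with nothing bound. I would then reach for magnesium and extra protein, and might get sheets that look flat only because they are stuck hard against the surface.

I will skip the protease and let the tag and linker act as a leash. Histidines need mild acidity to gain charge, so I will load 50–100 ng at pH 6.5 with no divalent ions. The evidence for this is narrow, so I will look for a layer slightly taller than the crystal structure predicts before profiling isolated patches.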